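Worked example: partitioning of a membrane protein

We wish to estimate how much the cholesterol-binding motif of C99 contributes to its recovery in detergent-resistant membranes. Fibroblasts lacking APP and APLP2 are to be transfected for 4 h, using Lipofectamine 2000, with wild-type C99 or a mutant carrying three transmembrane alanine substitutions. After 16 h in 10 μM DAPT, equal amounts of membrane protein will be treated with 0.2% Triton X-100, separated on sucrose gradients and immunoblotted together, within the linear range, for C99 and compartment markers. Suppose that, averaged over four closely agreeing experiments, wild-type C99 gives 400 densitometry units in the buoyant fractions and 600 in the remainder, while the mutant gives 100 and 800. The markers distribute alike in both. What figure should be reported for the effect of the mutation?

I first need to express each buoyant signal as a share of that construct's total, since the raw comparison of 100 with 400 mixes partitioning with abundance. Wild-type C99 gives 400/1,000, or 40%, and the mutant gives 100/900, or about 11%.

Could unequal transfection or expression still distort those shares? It could if the buoyant membranes saturated, forcing surplus protein into the dense fractions. But the totals differ by only 10%, with equal membrane input and blotting in the linear range. The mutant is also the less abundant protein, so saturation would, if anything, favour its flotation. To explain the gap, it would have to be concentrated in severalfold fewer cells while happening to give nearly the same total. That seems unlikely with the same transfection procedure and four closely agreeing experiments. DAPT also limits any difference in γ-secretase turnover, and there is no endogenous APP to contribute signal.

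I also wonder whether the mutant membranes were simply solubilised more thoroughly, since detergent resistance depends on the ratio of detergent to membrane. However, input and Triton concentration are matched, and an extraction difference large enough to remove most of the buoyant C99 should have shifted the markers too. They distribute alike, so I can set that aside.

I would report that the mutation lowers the share of C99 recovered in detergent-resistant membranes from 40% to about 11%, a relative reduction of about 72%. This is a fall of 29 percentage points, leaving the mutant at 0.28 of the wild-type value, and it supports a substantial contribution from the mutated motif under these extraction conditions.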